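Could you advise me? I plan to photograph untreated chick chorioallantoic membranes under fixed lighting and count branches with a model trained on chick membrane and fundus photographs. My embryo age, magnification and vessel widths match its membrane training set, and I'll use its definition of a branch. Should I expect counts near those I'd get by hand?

Shifting illumination is what most people would fear, but your lighting is fixed. The larger question with any trained predictor is whether your material resembles its examples, since it tends to impose their proportions on anything different.

That can happen in skinfold chamber fluorescence images. There, perhaps because the widths are unfamiliar, this kind of tool can draw a network inside one thick vessel and mark a junction several times. Counts can be about tenfold too high despite matching lengths and attractive overlays, which is why chamber users should examine their widest vessels first.

Your photographs are the kind it learned from, and chick membrane is where it agrees best with people. Expect broadly similar counts, allowing for ordinary differences between raters, and run your usual automated analysis.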